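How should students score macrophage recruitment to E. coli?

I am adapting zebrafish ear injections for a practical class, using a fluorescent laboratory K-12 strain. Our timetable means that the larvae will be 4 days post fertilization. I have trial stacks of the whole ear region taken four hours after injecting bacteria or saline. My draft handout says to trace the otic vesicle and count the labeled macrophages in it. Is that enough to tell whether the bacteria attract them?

Have the students count the tissue around the vesicle too, and use your trial stacks to establish where the cells collect. With Mycobacterium marinum, macrophages can be scored inside the ear on day 3, but on day 4 they enter less easily and cluster nearby. Your handout could lead a class to call a good response a failure. That pattern comes from qualitative observations with a different microbe, so check it for E. coli by filming a few larvae from about one to five hours after injection.

To define the area, graph macrophage density at increasing distances from the vesicle wall for bacteria and saline. Put the outer line where the graphs meet, and give everyone that distance. Students should write down the inner and outer counts, add them, and subtract the saline group's mean sum from the bacterial group's mean sum. Make sure a slightly smaller or larger outline gives the same conclusion.

If you prefer a single anatomical outline, arrange for three-day larvae and confirm that macrophages enter with your strain.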